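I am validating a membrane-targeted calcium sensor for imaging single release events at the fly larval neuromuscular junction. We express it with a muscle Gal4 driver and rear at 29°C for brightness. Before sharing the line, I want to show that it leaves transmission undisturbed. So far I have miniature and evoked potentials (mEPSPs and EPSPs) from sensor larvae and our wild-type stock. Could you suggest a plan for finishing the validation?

Your most important missing group is the driver without the sensor. Near 30°C, muscle Gal4 alone can reduce quantal size by roughly a third and increase quantal content by roughly half, leaving EPSPs almost normal. Your present comparison could blame the sensor for those changes. It could also clear a harmful sensor, because blocking compensation can bring quantal content back to the wild-type level.

1. Rear wild type, heterozygous driver-only, undriven sensor, and driven sensor larvae together at each temperature. Use 25°C if the signal is bright enough, keeping the driver control because a smaller offset can persist.
2. Divide mean EPSP by mean mEPSP at each junction to obtain quantal content.
3. Compare the driver with wild type to learn how much compensation is already under way.
4. Judge the driven sensor against the driver. Separately, compare the undriven sensor with wild type to detect leak or insertion effects.
5. Divide the sensor group's quantal size and content by the driver values to get m and q. A harmless sensor leaves both near 1, with confidence intervals narrow enough to exclude changes you care about. If m falls, q near 1/m indicates full compensation, q between 1 and 1/m indicates partial compensation, and q of 1 or less indicates no extra compensation.
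6. If m stays near 1 while q falls, consider both lost compensation and reduced baseline release.
7. Repeat any failure at 25°C and check sensor levels, since cooling weakens Gal4. Heat combined with impaired receptors can defeat compensation, so show that a comparable receptor impairment is compensated in your conditions before saying the sensor blocks homeostasis. Also measure input resistance and bouton number, which can fall with heat.

The expected sizes rest on limited evidence, and the driver's mechanism is unknown. Report your own driver offset when you share the line.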